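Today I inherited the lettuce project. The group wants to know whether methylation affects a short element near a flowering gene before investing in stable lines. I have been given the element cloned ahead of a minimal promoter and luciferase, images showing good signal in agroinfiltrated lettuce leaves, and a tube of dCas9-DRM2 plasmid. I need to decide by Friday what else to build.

The light comes from DNA that has spent days in plant nuclei, so lettuce may already have methylated it. DRM2 alone could then show nothing, even if methylation is essential. I will also build dCas9-TET1 and its dead version, and try central and end guides individually. Within leaves, I'll divide active TET1's targeting/scrambled ratio by dead TET1's. Values consistently below one across plants mean methylation supports activity, and values above one mean repression. I'm extrapolating from slim N. benthamiana evidence, so I'll check by bisulfite sequencing where methylation starts and whether it moves before trusting a null.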